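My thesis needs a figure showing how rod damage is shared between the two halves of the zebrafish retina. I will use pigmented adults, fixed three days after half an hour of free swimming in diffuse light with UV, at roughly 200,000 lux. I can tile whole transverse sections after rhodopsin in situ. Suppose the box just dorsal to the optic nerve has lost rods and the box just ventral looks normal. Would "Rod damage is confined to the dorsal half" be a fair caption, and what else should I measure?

Find the midpoint of the retinal arc on your tiled images before writing anything. Draw a line along the retina from one margin to the other, call its length L, and put the divider at L/2.

Your two boxes straddle a point within the ventral half, because that is where the nerve exits. Under your conditions they give dorsal-only rod loss even though the central lesion reaches roughly three times as far below the midpoint as above it. Probably most of the band occupies the stretch that is dorsal to the nerve but still ventral to the midpoint.

Next, mark the edges of the region that has lost at least half its rhodopsin signal. Measure its dorsal reach D and ventral reach V from the divider, and plot 100D/(L/2) and 100V/(L/2). Label the axis as lesion extent. Any cone probe you add needs its own edges.

Show a whole section so readers can see the spared far ventral retina. Call the boxes "dorsal to the nerve" and "ventral to the nerve", and write the caption from D and V.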